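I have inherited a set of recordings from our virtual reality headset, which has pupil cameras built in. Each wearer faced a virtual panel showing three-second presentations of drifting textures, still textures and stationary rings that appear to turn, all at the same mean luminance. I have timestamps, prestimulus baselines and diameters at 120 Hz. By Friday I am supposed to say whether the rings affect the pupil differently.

My habit is to trim the first second as light reflex, but categories can separate by 350-500 ms, and a headset gives me no reason to assume otherwise. I could erase a constriction to the rings and mistake its recovery for dilation. I'll average baseline-corrected diameter across all three seconds, then compare straight-line slopes over roughly 400-650 ms within wearers. Those timings have limited support, so I'll check them in headset pilot traces. Before crediting perception, I need rings that don't seem to turn, matched in luminance, colour, contrast and spatial frequency.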